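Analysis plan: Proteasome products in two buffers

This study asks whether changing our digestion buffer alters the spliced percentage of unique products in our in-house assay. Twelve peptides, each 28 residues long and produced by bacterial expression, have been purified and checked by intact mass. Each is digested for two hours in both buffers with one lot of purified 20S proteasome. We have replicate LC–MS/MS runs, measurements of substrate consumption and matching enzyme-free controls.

We will compare the overall spliced percentages directly.

Such a comparison can mislead when one group has shorter substrates, or when short peptides stand in for proteins. Short substrates yield proportionally more products retaining an original end, and those are more often spliced. Here both buffers receive the same 28-residue peptides, and the conclusion concerns this assay alone. Length cannot explain a difference, so no adjustment is needed. The peptides are also expressed, which rules out the chemical synthesis deletions that can resemble splicing after digestion.

We will process all runs with identical search settings and remove products detected in the matching controls. For each digest, we will divide the number of unique spliced products by the number of all unique products. After averaging replicates, we will subtract the old-buffer value from the new-buffer value for each peptide.

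The primary result will be the mean paired difference, with a 95% interval obtained by resampling whole peptides. Substrate consumption will be reported alongside it. We will interpret any difference as a change in detected sequence diversity.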